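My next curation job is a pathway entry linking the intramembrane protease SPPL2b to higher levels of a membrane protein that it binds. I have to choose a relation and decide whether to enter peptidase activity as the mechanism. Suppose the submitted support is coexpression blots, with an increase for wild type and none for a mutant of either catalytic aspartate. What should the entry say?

The positive relation is easy. The mechanism field needs more thought, since two aspartate mutants amount to the same test done twice.

SPPL2c is what makes me hesitate. It raises coexpressed Frey, and mutating either aspartate removes that effect, abolishes cleavage and weakens Frey binding. Yet a PAL-motif mutant, also unable to cleave, raises Frey. The intact aspartates presumably keep Frey tucked into the catalytic center and safe from turnover. Curating that pair from aspartate mutants alone would put a false cleavage requirement into the database. It would be a leap to assign the same behavior to SPPL2b, so I won't enter "nonproteolytic" by analogy either.

First, I'll search the submission and its supplements for an inactive mutant that still has both aspartates, such as one altered in the PAL motif of the ninth transmembrane segment. This matters more than anything else in the file.

Second, if there is one, I'll check that it fails to process a known SPPL2b substrate. I also want replicated blots of substrate and target with vector, wild type and both mutant types, at similar protease levels.

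Third, I'll read the outcome. An inactive mutant that still raises the target rules out peptidase activity as my annotation. If both types lose the effect, I need co-immunoprecipitation showing that they still bind the target, ideally controlled with an active mutant altered near an aspartate and a related protease from the same compartment. Only then would I favor proteolysis.

Fourth, I'll record that the evidence comes from overexpression.

With just the support described, I'll enter "SPPL2b increases target abundance; requires both catalytic aspartates," leave the mechanism field empty, and ask the submitters for a PAL-mutant comparison.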